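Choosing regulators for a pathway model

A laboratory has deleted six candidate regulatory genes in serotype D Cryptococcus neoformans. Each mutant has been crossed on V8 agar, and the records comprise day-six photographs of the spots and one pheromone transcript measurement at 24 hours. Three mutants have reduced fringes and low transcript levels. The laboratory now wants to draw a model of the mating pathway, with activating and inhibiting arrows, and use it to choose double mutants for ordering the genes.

Every double-mutant prediction depends on the signs of the arrows, and these records do not establish them. A mutant freed from repression may filament at about 8 hours but display a reduced fringe days later. Its pheromone expression can also rise and subside early, falling below wild type by 24 hours. The two late measurements can thus agree and both mislead. An earlier end to the response is a plausible, though unproven, explanation for the fringe.

Assign each sign from the start of filamentation and its extent among separated cells.

1. Cover microscope slides with a thin layer of V8 agar.
2. Combine partners 1:1, using the same cell count for all genotypes. Try several dilutions and keep one that separates interior cells while allowing wild type to filament.
3. Apply the mixture at one end and tilt to spread. Prepare single-parent slides to detect filamentation without a partner, and set up conventional spots.
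4. Incubate at 26°C under uniform lighting, protecting the agar from drying.
5. Examine at about 8–9, 18 and 44 hours. Time the first examination so that wild type has few or no filaments.
6. Photograph the interior at 100–200× and calculate filaments divided by microcolonies in fields of comparable density. Keep edge records apart, and do not rely on basidium timing, which may be unchanged.
7. Draw an inhibiting arrow where deletion gives earlier, more numerous interior filaments, and an activating arrow where it gives later, fewer ones. Leave a gene unsigned if a reduced fringe is the only evidence.
8. Confirm that overexpression reverses the effect and that pheromone transcripts agree at 0, 3, 6, 9, 12 and 24 hours. Then choose the double mutants.

The evidence for reversal is largely qualitative and concerns one pleiotropic regulator, and experience elsewhere is mixed. Compare slides with spots to learn whether it applies to each gene, and recalibrate the times for darkness or other strains.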